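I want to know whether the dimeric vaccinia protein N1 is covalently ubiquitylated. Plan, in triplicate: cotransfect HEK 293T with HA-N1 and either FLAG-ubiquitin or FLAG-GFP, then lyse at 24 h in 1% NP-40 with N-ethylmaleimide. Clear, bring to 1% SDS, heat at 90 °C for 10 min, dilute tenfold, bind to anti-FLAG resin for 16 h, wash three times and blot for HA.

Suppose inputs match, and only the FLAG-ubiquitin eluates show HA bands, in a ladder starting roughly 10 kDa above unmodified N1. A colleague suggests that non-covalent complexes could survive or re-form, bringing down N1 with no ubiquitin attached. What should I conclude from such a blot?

Your colleague's idea can be tested against the band sizes. HA-N1 is roughly 15 kDa, and FLAG-ubiquitin adds about 10 kDa, so conjugates should appear near 25, 35 and 45 kDa. N1 carried down non-covalently would be released in sample buffer and run near 15 kDa. Even an SDS-resistant dimer would run near 30 kDa and would not explain that ladder.

Survival of complexes is also unlikely. At 1%, you have 10 mg/mL SDS, against roughly 1.5–4 mg/mL needed to coat a typical 1–3 mg/mL lysate. NP-40 takes some into mixed micelles, but ten minutes at 90 °C should still disrupt ordinary interactions. Some refolding during 16 hours in 0.1% SDS is possible, and unmodified N1 might then pair with a conjugated partner. That would only add an unshifted band, because your blot detects the HA on N1 itself.

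You should conclude that N1 is covalently ubiquitylated under these expression conditions, with the matched inputs and clean FLAG-GFP eluate arguing against resin sticking. The first rung fits monoubiquitylated N1. Higher rungs could be a chain or single ubiquitins on several sites, which this blot does not distinguish.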